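Fluorescent dyes are supposed to tell biologists how much DNA a tube contains. With the bacterial virus T4, the answer comes out low, probably because its DNA is decorated with sugars that interfere with the dye. The difficulty is a general one: when an instrument responds unequally to different kinds of a thing, a change in kind masquerades as a change in quantity.

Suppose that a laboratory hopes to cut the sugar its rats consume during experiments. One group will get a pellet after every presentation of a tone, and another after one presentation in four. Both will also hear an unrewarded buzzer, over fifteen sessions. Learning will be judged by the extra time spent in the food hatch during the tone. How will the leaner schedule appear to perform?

The hatch timer, like the dye, favours one kind of its target, namely learning expressed as waiting. The analogy cannot say which group will suffer, but rats are known to lean toward waiting when rewards are frequent and toward repeated entries when they are sparse. The leaner schedule will therefore probably look worse than it is, and might be rejected needlessly.

Swapping measures is insufficient, because even rats sharing a schedule differ, and their habits change with experience. The laboratory should report time, entry count and promptness of arrival. It should also put these on a common scale within each rat, pooling all its trials, and compute that animal's first principal component, the weighted blend capturing the most variation, with stronger approach scored higher. A smaller gap between tone and buzzer on that score too would be better evidence that fewer pellets really cost some learning.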